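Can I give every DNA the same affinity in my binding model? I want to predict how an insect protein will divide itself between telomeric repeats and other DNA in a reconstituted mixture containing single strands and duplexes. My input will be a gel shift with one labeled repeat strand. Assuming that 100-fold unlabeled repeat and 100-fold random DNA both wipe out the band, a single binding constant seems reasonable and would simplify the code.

Those lanes would not justify one constant. Two competitors can both erase a band at a high dose while differing greatly in affinity, and your model depends on that difference.

For example, the viral protein U94 loses its shift to random DNA in vitro. Measured directly under other conditions, it prefers one telomeric strand about 100-fold and shows no detectable binding to a scrambled strand. Your protein needs its own check.

Titrate it against each repeat strand, the duplex and scrambled controls matched for length and composition, using your mixture's buffer. Careful gel titrations with trace DNA or surface plasmon resonance will serve. Include any tag alone. Fit equilibrium signals to R = Rmax × P/(Kd + P), where P is free protein, choosing concentrations that bracket each dissociation constant, Kd.

For independent sites, the protein bound to each DNA class is then its site concentration times P/(Kd + P). Where binding is undetectable, run the model from the lower bound on Kd up to no binding, since abundant weak sites can still matter.

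Keep separate constants, and merge only those your measurements show to be similar.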